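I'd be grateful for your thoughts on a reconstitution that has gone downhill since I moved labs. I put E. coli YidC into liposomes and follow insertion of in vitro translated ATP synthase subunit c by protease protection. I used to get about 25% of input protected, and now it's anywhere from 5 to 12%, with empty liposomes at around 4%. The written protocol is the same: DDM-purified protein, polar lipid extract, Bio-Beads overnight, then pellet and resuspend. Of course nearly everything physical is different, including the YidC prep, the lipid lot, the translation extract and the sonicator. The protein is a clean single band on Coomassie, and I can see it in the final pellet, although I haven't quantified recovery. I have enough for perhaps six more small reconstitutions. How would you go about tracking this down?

My first suspect is the vesicles, particularly residual DDM, which lets protease reach inserted substrate. A new YidC prep can carry much more detergent after concentration, and Bio-Bead capacity varies with handling. Next come poor incorporation, the lipids or sonication, and the translation extract. Aggregated YidC also pellets, so your band doesn't establish incorporation.

I'd do the first three checks before spending any protein.

1. Test the translation extract with inverted inner membrane vesicles, ideally a proven batch. Poor insertion there implicates the extract or assay. Have membranes present during translation, because subunit c aggregates quickly.
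2. Float leftover proteoliposomes through sucrose and quantify YidC against a dilution series of the stock. Protein remaining at the bottom is unincorporated. Also spin a little stock at 100,000 g to check solubility.
3. Make calcein-loaded mock reconstitutions with your estimated DDM carryover, comparing your current treatment with three changes of fresh, washed beads, roughly 40 mg wet weight per ml each, for two hours, overnight and two hours. Better dye retention after extra beads implicates detergent. If both leak, try fresh lipid. Extrude through 200 nm filters to remove the sonicator as a variable.
4. Use three reconstitutions side by side: your current method, extrusion with staged beads, and that improved method with another lipid lot. Assay equal lipid amounts with one translation mix, matched empty liposomes and a detergent plus protease control.
5. Repeat the winner once and keep two in reserve.

If YidC floats in sealed vesicles and the extract works, yet insertion stays low, purify it again. Take the symmetrical gel filtration peak and concentrate as little as possible, since DDM micelles concentrate too.

Ask your old lab now for leftover YidC, lipid or, best of all, working proteoliposomes, which would separate reconstitution from assay in an afternoon. Subtract background when comparing results: you have fallen from roughly 21 points to between 1 and 8, assuming background was similar before.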